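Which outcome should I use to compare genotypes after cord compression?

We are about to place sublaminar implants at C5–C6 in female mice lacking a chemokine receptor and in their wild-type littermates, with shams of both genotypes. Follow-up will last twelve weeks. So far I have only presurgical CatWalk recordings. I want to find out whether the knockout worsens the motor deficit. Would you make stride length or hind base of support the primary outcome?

Above all, get your motor ranking from endpoint swimming and rotarod, each relative to same-genotype shams. Your knockout could retain more function while hurting more. Guarding would then shorten its stride and widen its base, so both proposed outcomes would point the wrong way.

Swimming keeps load off tender paws. Use 25–30°C water and divide distance by time for unbroken swims that never touch a wall. For rotarod, give five days of slow training, 30 minutes daily, then average three runs from 3.5 to 35 rpm, stopping at 500 seconds. Leaving this until last is a precaution against accidental rehabilitation. If every sham hits the ceiling, use their swimming to look for inherent genotype differences.

Before surgery and with each fortnightly CatWalk, average three tail flicks and, after an hour's settling, apply a 0.4 g filament ten times per paw. Drop mice exceeding two baseline withdrawals from pain analyses.

Report gait separately. Hypersensitive mice that walk worse but perform better may be guarding. The evidence is modest, so retest their walking on a non-sedating analgesic.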